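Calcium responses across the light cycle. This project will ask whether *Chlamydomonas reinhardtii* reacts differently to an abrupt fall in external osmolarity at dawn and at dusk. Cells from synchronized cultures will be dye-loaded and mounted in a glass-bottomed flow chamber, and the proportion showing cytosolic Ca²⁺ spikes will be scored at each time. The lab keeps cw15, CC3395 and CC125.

1. **Grow walled CC125.** This choice matters most. The wall-deficient stocks may look easier to shock, but cw15 and CC3395 produce no detectable spikes on transfer to near-pure water, so dawn and dusk would look equally blank. The greater salt sensitivity of cw15 does not carry over.
2. **Prepare extra cells.** Roughly a third to a half of walled cells normally stay quiet.
3. **Load Oregon Green BAPTA and Texas Red as dextran conjugates.** The red dye provides a reference for changes unrelated to Ca²⁺.
4. **Replace buffer with deionized water plus 50 µM CaCl₂ at 3 ml/min.** Gentle steps, such as removing 50 mM sorbitol, do not trigger spikes.
5. **Include a buffer-to-buffer switch at both times.** It reveals activity without dilution.
6. **Capture the cell body every 200-300 ms, with signal-to-noise of at least 10.** Noise easily hides spikes averaging about 6%.
7. **Score the smoothed, baseline-corrected green/red ratio.** To exclude brief flickers, accept only rises above 3% spanning two or more frames.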